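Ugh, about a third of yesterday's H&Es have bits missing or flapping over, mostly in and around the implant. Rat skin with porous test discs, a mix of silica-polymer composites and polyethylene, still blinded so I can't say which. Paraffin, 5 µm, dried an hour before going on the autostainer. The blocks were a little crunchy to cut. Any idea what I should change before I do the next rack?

My best bet is that the sections are lifting because an hour's drying isn't enough. Porous discs trap water and give the glass little to grip. Use charged slides and a clean water bath without adhesive, drain upright, dry overnight at 37°C, then bake for 30 to 60 minutes at 58 to 60°C. Turn down the stainer's agitation and wash flow if you can.

The crunchiness suggests some cutting damage too, from hard silica or overdried skin. Soak the faced blocks on wet ice for 15 to 20 minutes, then cut slowly, moving to a fresh stretch of blade often. Skip surface decalcifier, which won't soften silica or polyethylene. Less likely is poor wax infiltration. If a disc's center is soft or crumbly with unfilled pores, melt it down and reinfiltrate under vacuum.

To tell these apart, photograph a few sections before dewaxing and compare them after staining. Holes already present point to cutting or infiltration, while new gaps and flaps mean lifting. Try this on recuts from two or three of the worst blocks before committing a rack.

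If they still lift, stain gently by hand, and if they won't cut intact, try tape transfer. If only the discs come off, try a few on egg albumin-coated glass, which can hold polyurea-crosslinked silica aerogel when charged slides don't, though your composites may behave differently. Apply the final method to every block, since one material may shed more than the other and bias your blinded scoring.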